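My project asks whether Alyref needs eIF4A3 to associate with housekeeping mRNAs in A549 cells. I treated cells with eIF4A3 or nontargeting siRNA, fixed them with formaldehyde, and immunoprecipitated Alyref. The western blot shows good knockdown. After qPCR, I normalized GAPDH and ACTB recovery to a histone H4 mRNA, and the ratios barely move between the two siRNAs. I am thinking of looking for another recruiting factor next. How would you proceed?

Measure each transcript against its own recovery in a matched IgG pulldown before pursuing another factor. Histone mRNAs lack introns, yet as a class they crosslink to eIF4A3, and losing eIF4A3 can reduce Alyref on single-exon RNAs. Your targets and H4 may have fallen together, leaving a flat ratio.

For each siRNA, prepare input, anti-Alyref, and IgG samples from one lysate, using equal antibody amounts. Amplify GAPDH, ACTB, H4, and a non-histone intronless mRNA throughout, with no-RT controls.

Work out 100 × f × 2^(Cq_input − Cq_IP) to get percent input, taking f as input volume over lysate volume per pulldown. Each siRNA needs its own input, since knockdown can alter RNA abundance and localization. Divide Alyref recovery by IgG recovery for each amplicon, then compare both recoveries and the log ratios across biological replicates.

Published results on intronless transcripts disagree, so let H4's behavior decide. If it exceeds IgG and drops on knockdown, it was masking an effect. If it remains near IgG in both conditions, your earlier normalization was probably sound.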